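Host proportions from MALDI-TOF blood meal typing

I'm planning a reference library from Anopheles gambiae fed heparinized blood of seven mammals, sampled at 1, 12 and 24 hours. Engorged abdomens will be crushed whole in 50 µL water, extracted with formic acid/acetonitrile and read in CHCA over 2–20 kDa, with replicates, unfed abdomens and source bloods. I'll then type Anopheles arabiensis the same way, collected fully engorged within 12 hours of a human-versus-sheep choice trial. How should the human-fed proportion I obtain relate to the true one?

The obvious expectation is that the measured human-fed proportion will be close to the true proportion among the engorged females, given that human and sheep are among your seven reference bloods. A fresh meal is dominated by host proteins, particularly the haemoglobin chains at roughly 15–16 kDa, and human and sheep globins differ enough in mass to give readily distinguishable patterns.

What could undo this is the change of mosquito, since the library is built in An. gambiae and the unknowns are An. arabiensis. To distort the proportion, mosquito peaks or differences in digestion would have to make one host's blood resemble the other's, or make it fail identification more often. Neither is likely here. A fully engorged female carries roughly her own weight in blood, so host protein overwhelms the contribution from abdominal tissue. The two mosquitoes are also very closely related, and whatever background remains is common to the human-fed and sheep-fed specimens. Your unfed abdomens and source bloods will show which peaks belong to which.

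Digestion does erode host signatures, but mainly from about a day onwards. Your specimens are at most 12 hours old, within the span covered by the 1-hour and 12-hour references. Heparin in the reference meals does not change the globin masses, so those spectra should transfer well to meals taken from live hosts. An occasional female may have fed on both hosts, and spectra with both sets of globin peaks can be reported as mixed.

The straightforward reading therefore holds. Nearly all specimens should be assigned correctly, and the human-fed proportion should match the true one closely, with no appreciable bias towards either host. Its precision as a measure of host choice will depend mainly on how many fed females you collect.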